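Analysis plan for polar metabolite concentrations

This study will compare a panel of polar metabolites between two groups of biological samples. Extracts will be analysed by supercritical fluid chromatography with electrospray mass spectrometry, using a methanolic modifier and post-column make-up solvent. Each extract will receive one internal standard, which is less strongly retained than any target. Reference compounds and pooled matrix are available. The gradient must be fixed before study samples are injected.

The initial modifier percentage will be determined by the earliest target. We will not lower it simply to retain the standard, because CO2-rich effluent can cause spray pulsing despite make-up flow. Erratic standard areas would then degrade every reported concentration.

1. We will scout to 50% modifier and establish the composition at which the earliest target elutes, accounting for gradient delay.
2. The candidate start will lie a few points below that value, for example 10% for a target requiring 14%.
3. Because this adjustment rests on preliminary evidence, spiked pooled matrix will be injected six times at the candidate start and six times at a lower one.
4. We will compare relative standard deviations of the standard's raw area, the target areas and their ratios. Stable retention will not count as evidence of area precision.

The candidate will be adopted if precision is at least as good and early targets remain resolved. Should the standard fail to clear the solvent front, or normalisation increase scatter, we will substitute one eluting among the targets, isotope-labelled if it occurs in the samples.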